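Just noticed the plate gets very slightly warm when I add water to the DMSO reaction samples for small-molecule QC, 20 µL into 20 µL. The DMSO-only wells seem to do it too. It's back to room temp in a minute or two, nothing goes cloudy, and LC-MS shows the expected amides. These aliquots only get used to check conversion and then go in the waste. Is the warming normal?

Yes, that's completely normal. DMSO and water release heat when they mix because they form strong hydrogen bonds with each other, and a 1:1 mixture gives off enough to feel even at 40 µL. Your DMSO-only wells doing the same thing shows that the solvents account for it.

With clear solutions and the expected amides by LC-MS, there's nothing to change. Let the plate cool for that minute or two, then seal it and run as usual.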